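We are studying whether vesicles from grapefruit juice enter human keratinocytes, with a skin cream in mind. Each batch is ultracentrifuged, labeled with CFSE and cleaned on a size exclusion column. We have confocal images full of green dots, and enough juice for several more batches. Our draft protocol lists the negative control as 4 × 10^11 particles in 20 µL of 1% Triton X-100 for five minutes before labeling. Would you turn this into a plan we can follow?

Your main job is to establish whether that treatment actually removes the labeled particles. It can leave cells about as fluorescent as untreated material does. The dye reacts with protein wherever it occurs, and the column passes large aggregates together with vesicles.

1. Check the detergent supply. For 100 nm vesicles in 1% Triton, the detergent-to-lipid ratio is about 10^11 × volume in µL / particle number. Yours is about five, which does not guarantee lysis. Try a tenfold larger volume and a longer incubation alongside your present conditions.

2. Split each batch equally, treat one portion, and label and clean both identically.

3. Before using cells, compare the eluates by particle counting, fluorescence and electron microscopy. This step determines what the control means. Intact bilayers show that lysis was incomplete. Fluorescent particles without membranes suggest aggregates, either from the juice or formed during treatment, and are a reason to add a density gradient.

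4. Prepare buffer and dye-only wells, and process any extraction solution without juice. These reveal autofluorescence and carryover, but even dark wells cannot exclude aggregates from the fruit.

5. Apply equal eluate volumes. Matching particle counts afterward would cancel the loss you want to measure. Include serial dilutions of untreated eluate to confirm that a large decrease would be visible.

6. Set a threshold from the blanks, omit large autofluorescent debris and measure the area above threshold. Compute 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across batches.

A low percentage supports a detergent-sensitive source. With a high one, describe cell-associated CFSE-labeled material and leave vesicle entry as an open question. A nonsignificant difference can still hide a partial decrease.

Direct evidence is confined to one tumor vesicle source, and none of these steps is a proven remedy. Step 3 is how you learn what happens with grapefruit.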